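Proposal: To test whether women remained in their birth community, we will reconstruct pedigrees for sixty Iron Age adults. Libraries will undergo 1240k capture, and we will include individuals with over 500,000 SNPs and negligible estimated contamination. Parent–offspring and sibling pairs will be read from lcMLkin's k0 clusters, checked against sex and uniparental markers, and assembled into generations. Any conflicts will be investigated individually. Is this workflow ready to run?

Review: The customary objection is sparse or contaminated data, which your inclusion criteria already answer. My concern is that a classification gets a direct test only if it causes trouble. Under such a rule, any error compatible with the remaining evidence passes as a finding.

A mother and daughter have the same sex and mitochondrial haplotype, just as sisters do, so only k0, the estimated unshared fraction, separates them here. lcMLkin can raise it into the sibling cluster for a true parent and child, even above your SNP threshold. How often and why remain unknown. With few other relatives sampled, no conflict need arise, and you would lose an adult daughter buried alongside her mother, precisely the evidence you seek.

Please make two checks standard for all first-degree pairs before assembly. Impute individuals separately with GLIMPSE, run ancIBD, and plot the number against the summed length of segments exceeding 12 cM. Parent and child share nearly everything in a few pieces, and siblings roughly three quarters in more. Also plot mismatch rates along chromosomes, starting with 1 Mb windows and smoothing as needed, to distinguish a level parent–offspring profile from a three-level sibling one. State that agreement between these overrides k0, and that disagreement leaves the type open.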